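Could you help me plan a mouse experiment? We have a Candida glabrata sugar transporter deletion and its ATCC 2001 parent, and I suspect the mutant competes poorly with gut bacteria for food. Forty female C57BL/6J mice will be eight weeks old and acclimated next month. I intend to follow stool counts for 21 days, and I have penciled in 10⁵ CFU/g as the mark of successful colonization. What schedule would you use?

Start with a wild-type pilot on chow and plain water, and drop that threshold. Untreated cecal carriage can sit near 10³ CFU/g, a hundredfold lower. Antibiotics would raise it but could hide your competitive defect.

Be ready for clearance. Three-week persistence is documented from just one facility, while elsewhere comparable doses can become undetectable within 2–6 days. Nobody knows why.

1. Gavage 10⁸ cells once, using several filter-top cages and no immunosuppression. House saline controls separately.
2. Collect individual stools on days 1, 3, 7, 10, 14, 17 and 21, and take the cecum at the end.
3. Plate weighed samples on chromogenic Candida agar, including undiluted homogenate. Divide colonies by the grams of sample actually plated. Spreading 0.1 mL from 50 mg in 1 mL detects 200 CFU/g.
4. Proceed if most mice plateau and finish positive, with negative controls. Then compare strains by both fraction positive and log CFU/g.

If the pilot fails, check viability and sensitivity. Real clearance may justify ampicillin at 1 mg/mL in the water, but you would then be studying an altered community.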